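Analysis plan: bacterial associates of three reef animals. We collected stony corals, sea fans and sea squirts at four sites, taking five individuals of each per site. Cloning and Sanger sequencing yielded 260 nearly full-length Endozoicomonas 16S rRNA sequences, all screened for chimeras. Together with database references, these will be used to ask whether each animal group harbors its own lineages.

Because one Endozoicomonas genome can carry divergent 16S copies, pooling could split one symbiont into several lineages. We will classify every clone and reference by copy type, using positions that distinguish copies within complete genomes, and analyze each type separately. Roughly a third may fall outside the dominant type, so we will count exclusions per host. Even within one type, inference methods can disagree on about two-thirds of splits. We will therefore claim host specificity only for clades present in the strict consensus of maximum-likelihood, parsimony and Bayesian trees.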